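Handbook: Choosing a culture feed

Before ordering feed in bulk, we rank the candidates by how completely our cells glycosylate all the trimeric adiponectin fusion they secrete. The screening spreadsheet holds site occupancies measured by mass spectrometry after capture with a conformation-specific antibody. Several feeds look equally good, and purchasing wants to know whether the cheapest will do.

Ranking feeds from antibody eluates can hide a poor performer. Selective capture may raise occupancy by around 20 percentage points or more, even far from the epitope.

1. Produce tagged protein at least twice per feed to reveal variation.
2. Capture through the tag, then isolate trimers by size exclusion to exclude smaller species.
3. Rank feeds on this material, using glycosylated signal divided by total peptide signal at each site.
4. Antibody-purify part of each harvest for comparison, because evidence is too limited to predict your bias.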